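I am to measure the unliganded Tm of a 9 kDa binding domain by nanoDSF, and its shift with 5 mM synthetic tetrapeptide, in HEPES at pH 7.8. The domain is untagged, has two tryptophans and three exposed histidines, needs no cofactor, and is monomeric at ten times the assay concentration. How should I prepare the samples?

The usual fear is that oligomers will distort the melt, but this protein stays monomeric far above my working concentration.

I am less sure of the word "unliganded", which here means only that nobody added anything. During purification, a little protein meets a great deal of liquid and equipment, and it can keep any trace substance that it binds. If that passenger favours the folded form, unfolding takes more heat, and the curve can still look perfect.

At pH 7.8, my three histidines could hold a metal such as zinc, although the domain has no use for one. The peptide is a second possible source, since a 0.1 mol% impurity at 5 mM would deliver 5 µM. I might overstate the domain's stability, or credit the peptide with a shift caused by metal. I can't tell beforehand whether either will happen.

Because stray metal may inflate the Tm even of a non-metalloprotein, I'll keep half of each stock untreated and treat the rest with Chelex. I'll wash the resin and equilibrate it until the pH holds, then mix protein, buffer and peptide separately with about 50 mg per mL for an hour. After moving them off the resin into metal-free plastic, I'll recheck pH and protein concentration and melt both sets, with and without peptide, in matched triplicates. The baseline and shift that I report will both come from the treated set.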